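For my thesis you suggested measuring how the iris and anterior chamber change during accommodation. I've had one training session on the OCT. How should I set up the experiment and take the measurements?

I'd scan one eye per person at 0, 3 and 6 D of accommodative demand, comparing each eye with itself. Aim for 20 to 30 healthy volunteers aged 18 to 30, who can still accommodate well. Once you have ethics approval, pilot it on three to five people with an experienced operator beside you.

1. Measure refraction and accommodative amplitude. Recruit near-emmetropes or correct with soft contact lenses, and avoid eye drops.
2. Use the internal fixation target if its focus is adjustable. Otherwise, you'll need an external target in a Badal system with a beam splitter. A near card viewed by the other eye is simpler, but convergence turns the scanned eye.
3. Keep the room dim and target brightness constant, because light also changes the iris. Cover the other eye and allow five minutes to adapt.
4. Use a radial volume scan centred on the corneal reflex. Hold the lids clear without pressing on the globe. If volumes prove difficult, horizontal scans still give depth, angles and iris area.
5. Ask the participant to keep the target sharp, wait about five seconds, then scan. Take three scans per demand, randomise the order and rest for 30 seconds between scans.
6. Record chamber depth and volume, pupil diameter, lens vault, angle opening distance, and iris thickness, curvature and volume. Check scleral spur placement and automatic outlines with the condition masked. Even on clear scans, software can clip the dim iris root and the pupil margin, underestimating iris volume. Correct your pilot outlines by hand at each demand to see whether this affects the change you're measuring, and if so, correct them throughout.
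7. Repeat five people on another day to estimate measurement error, and analyse with a mixed model.

At 6 D, expect a smaller pupil and a chamber roughly 0.1 to 0.3 mm shallower. Iris volume may change very little. People usually accommodate less than you ask, so measure their response with an autorefractor, or use lens thickening as a check.

Add one distance scan with the light raised to give a similar pupil size to the 6 D condition. This helps separate accommodation from pupil constriction alone.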